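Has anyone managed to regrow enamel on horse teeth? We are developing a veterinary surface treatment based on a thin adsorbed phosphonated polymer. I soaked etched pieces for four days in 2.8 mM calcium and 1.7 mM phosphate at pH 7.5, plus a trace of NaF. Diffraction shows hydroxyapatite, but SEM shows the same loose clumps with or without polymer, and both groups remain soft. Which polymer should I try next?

Move your present polymer into artificial saliva and give it about six days before trying another. Your soak is so supersaturated that mineral probably precipitates spontaneously and collects everywhere. That can conceal a perfectly good template, even with some fluoride present. The diffraction peaks don't settle anything, because disordered hydroxyapatite produces them too.

Write down the saliva's composition, and first hold some without teeth at 37 °C for a day. Watch for sediment and track extinction at 405 nm, especially early on. If either suggests precipitation, reduce calcium, phosphate or pH and check again. Simply diluting your old soak twofold may not be enough.

Next, run newly etched pieces with and without polymer, swapping the liquid every day. Cut some around day three and the rest around day six. Success means parallel crystals extending from the enamel on treated pieces, with little on the others. Back that up by nanoindentation, using recovery = (treated − etched)/(sound − etched).

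This advice comes from limited in vitro work on peptides, so let your controls guide the timing for horse enamel.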